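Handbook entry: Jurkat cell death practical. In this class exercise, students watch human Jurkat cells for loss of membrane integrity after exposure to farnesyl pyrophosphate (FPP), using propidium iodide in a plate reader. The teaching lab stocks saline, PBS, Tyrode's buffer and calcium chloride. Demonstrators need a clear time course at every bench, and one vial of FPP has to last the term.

1. Wash cells twice in calcium-free PBS and resuspend in 0.9% NaCl with dye. Avoid Tyrode's, whose calcium can precipitate FPP.
2. Record a baseline, add FPP in saline and wait 10 minutes, so cells meet the lipid before calcium does.
3. Add CaCl₂ to 2 mM and read for an hour, because killing requires calcium.
4. Before class, titrate around 9–12 µg/mL using both addition orders. That range, against 30–60 µg/mL in Tyrode's, applies to P815 cells. Jurkat cells may differ, and order is not proven to explain the saving.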